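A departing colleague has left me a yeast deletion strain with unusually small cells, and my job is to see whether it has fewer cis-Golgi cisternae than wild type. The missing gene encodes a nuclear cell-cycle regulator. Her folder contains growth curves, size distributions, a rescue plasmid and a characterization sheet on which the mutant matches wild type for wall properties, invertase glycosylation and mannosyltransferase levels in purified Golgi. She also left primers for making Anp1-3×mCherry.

Before using those primers, I should ask whether Anp1 will mean the same thing in both strains. It becomes unreliable when a mutation impairs glycosylation or Golgi recycling. In ecm9Δ, for instance, growth looks normal, yet Anp1 and Mnn9 tolerate tagging poorly and are depleted from the Golgi. With that strain I would go outside the pathway and start from Yol107w-3×EGFP, which it accepts.

The characterization sheet answers my question. The wall and glycosylation are normal, so there is no weakened pathway for a tag to aggravate. The mannosyltransferases are in the Golgi at their usual levels, so they are being retained properly. Growth curves alone could not have told me either thing. Anp1 is a reasonable marker here, and its compartment is well established. I'll use it.

First, I'll amplify the cassette with her primers and transform mutant and wild type on the same day. I'll confirm the junctions and full tag length by PCR, then freeze a few independent clones of each.

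Second, I'll grow three separate cultures per strain to mid-log phase in the same medium. I'll take z-stacks through entire cells with identical exposures, quickly enough that moving cisternae aren't counted twice. Bright-field images will give me outlines and bud sizes.

Third, I'll hide the strain names and apply one detection rule to every stack, recording spot number, size and intensity for each cell.

Fourth, I'll compare cells at similar budding stages, with the culture as my replicate. Since the mutant is small, I need both cisternae per cell and cisternae per unit volume. A lower count at the same density would suggest that the Golgi is simply scaling with the cell.

Last, if the strains differ, I'll repeat the measurement with her rescue plasmid and an empty vector to confirm that the deletion is responsible. I can start the overnight cultures this evening.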